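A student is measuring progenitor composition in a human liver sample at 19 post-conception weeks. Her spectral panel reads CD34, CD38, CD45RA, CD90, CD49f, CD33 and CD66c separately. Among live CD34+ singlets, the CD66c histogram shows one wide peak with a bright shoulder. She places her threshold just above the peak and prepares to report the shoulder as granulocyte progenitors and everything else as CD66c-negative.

**1. What has she assumed, and why is it doubtful?**

She has treated the main peak as background, as experience with postnatal marrow would encourage. Yet CD66c, like CD33, stains much of the CD34+ compartment in mid-gestation liver. The peak itself may be positive.

**2. How should she place the threshold?**

She should use Fc-blocked fetal cells stained with everything except CD66c, and make the equivalent control for CD33. Adult blood mononuclear cells provide a brightness comparison only. For a continuous distribution, she should give both intensity and percentage. Support for broad expression is still limited, so doubtful staining calls for checks of titration, unmixing and a second clone.

**3. May she then discard the positive cells as committed?**

She must first gate CD34+CD38−CD45RA− cells coexpressing CD90 and CD49f, then calculate what fraction each exclusion would eliminate, repeating this for every donor. Unless hardly any are lost, that marker is unsuitable for depletion. Commitment and engraftment remain open questions until sorted cells are tested functionally.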